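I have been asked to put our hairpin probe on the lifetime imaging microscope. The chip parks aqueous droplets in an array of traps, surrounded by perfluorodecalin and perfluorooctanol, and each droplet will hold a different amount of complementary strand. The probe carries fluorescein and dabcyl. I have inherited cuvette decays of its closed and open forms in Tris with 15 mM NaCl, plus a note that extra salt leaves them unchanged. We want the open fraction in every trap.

I will make the droplets with 150 mM NaCl. In this oil, low salt can distort a hairpin's decay even when the cuvette shows no salt dependence, so copying the old buffer could give me false open fractions. The interface seems responsible, and parked droplets have one too. Before imaging the array, I will compare lifetimes and amplitudes between droplets and cuvette for both probe forms in the new buffer. Support for 150 mM is limited to one system, so if they differ, I will raise the salt in both until they agree.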